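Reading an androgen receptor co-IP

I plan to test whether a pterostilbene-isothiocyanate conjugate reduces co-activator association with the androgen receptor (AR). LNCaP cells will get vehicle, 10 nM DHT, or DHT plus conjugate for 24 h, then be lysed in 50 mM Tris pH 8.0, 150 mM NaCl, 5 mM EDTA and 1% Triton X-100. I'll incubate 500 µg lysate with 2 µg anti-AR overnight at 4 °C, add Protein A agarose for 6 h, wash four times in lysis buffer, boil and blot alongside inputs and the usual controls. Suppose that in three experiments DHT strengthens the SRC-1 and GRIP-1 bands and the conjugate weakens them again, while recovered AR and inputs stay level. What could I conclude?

Let's imagine our conclusion proved wrong despite clean controls, and work out where that could have happened.

We might first suspect proteins sticking to the antibody or agarose during the long incubations. But that background would have to rise with DHT and fall with the conjugate three times, while inputs and recovered AR stayed level. Ordinary stickiness would also appear in the IgG or bead controls, so it is a poor explanation.

What those controls can't see is a change after lysis. Our buffer contains no DHT, and the complexes spend about a day in it. Could the receptor lose its hormone and release its partners? DHT binds tightly and dissociates very slowly in the cold. We may lose some complexes, but wholesale loss would erase the difference between vehicle and DHT. Since we see that difference, enough hormone-dependent association has survived to make the comparison.

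We could also imagine the conjugate acting in the tube, since isothiocyanates react with thiols. For that to explain the result, it would have to leave the complexes alone for 24 hours in cells and then disrupt them at 4 °C, after the medium was removed and the cell contents diluted. That is much less likely than an effect established during treatment.

We can therefore conclude that the conjugate reduces DHT-stimulated association of SRC-1 and GRIP-1 with AR in LNCaP cells, as measured by co-immunoprecipitation, and that lower protein abundance or poorer AR recovery doesn't explain it. We would report each co-activator relative to recovered AR across the three experiments. The mechanism remains open, since competition with DHT, altered receptor conformation or localisation, and direct blocking of the co-activator binding surface could all produce this reduction.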